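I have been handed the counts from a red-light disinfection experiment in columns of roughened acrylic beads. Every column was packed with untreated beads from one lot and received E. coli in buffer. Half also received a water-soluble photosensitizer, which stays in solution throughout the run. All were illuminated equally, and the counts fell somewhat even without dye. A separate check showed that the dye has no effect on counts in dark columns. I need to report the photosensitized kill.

Counts from the liquid fall when cells stick to a surface as well as when they die, so my control needs the same surface as my treatment. I would worry if the beads had a hydrophobic fluorinated coating, which can suppress sticking and make a bare control overcorrect. Here the dye stays dissolved, and cells meet identical acrylic in every column. The ordinary subtraction is therefore right. I will calculate log10(initial count / final count) for each column, subtract the dye-free mean from the mean with dye, and report that difference with its uncertainty.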